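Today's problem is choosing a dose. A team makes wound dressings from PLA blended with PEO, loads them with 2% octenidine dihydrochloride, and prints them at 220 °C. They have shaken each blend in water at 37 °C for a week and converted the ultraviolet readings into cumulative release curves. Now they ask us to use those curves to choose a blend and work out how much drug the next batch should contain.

The usual move is to divide the target dose by the fraction released in water, but that fraction may mostly reflect solubility. Printing at this temperature can leave octenidine barely water-soluble, although still antimicrobial. A blend that yields almost nothing to water can yield nearly everything to a surfactant solution, so you could discard a good blend or badly overload it.

Before calculating a dose, put some pure drug through the same extrusion and printing heat. Measure its solubility at 37 °C in 2 wt% Tween 20, made from 20 g Tween and 980 g water. Repeat the curves in that medium, starting with 20 mL per dressing and ensuring that volume ≥ 3 × drug load / heated-drug solubility. Read at 280 nm with standards in the same medium and drug-free prints as blanks.

Use those curves to compare how much each blend can release. For dosing, also run simulated wound fluid and test antibacterial activity, because Tween probably exaggerates delivery. The evidence for this heat effect is limited, so keep water alongside as your check.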